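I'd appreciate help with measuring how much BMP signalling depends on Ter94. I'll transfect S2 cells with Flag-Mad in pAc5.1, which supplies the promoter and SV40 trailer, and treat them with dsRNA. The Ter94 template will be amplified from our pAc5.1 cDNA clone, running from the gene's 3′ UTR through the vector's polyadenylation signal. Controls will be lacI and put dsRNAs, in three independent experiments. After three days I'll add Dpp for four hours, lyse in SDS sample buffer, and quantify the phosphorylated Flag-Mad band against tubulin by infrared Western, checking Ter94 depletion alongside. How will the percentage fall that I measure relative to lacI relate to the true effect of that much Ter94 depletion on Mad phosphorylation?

Your final band depends on both how much Flag-Mad the cells make and what fraction gets phosphorylated, so it helps to start at the transcript. Flag-Mad mRNA from pAc5.1 ends in the vector's SV40 trailer. Your Ter94 template runs through that same vector sequence to the polyadenylation signal, so the dsRNA will contain a stretch that exactly matches the Flag-Mad message. Dicer will turn it into siRNAs against both Ter94 and your reporter.

That is unlikely to be a small effect. A few dozen matching bases can be enough, and the shared stretch here is probably a hundred or more. Cleavage in a 3′ UTR destroys a transcript effectively, and three days is ample time to deplete the protein or prevent it accumulating. There will therefore be less Flag-Mad available when Dpp arrives.

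The later steps won't reveal this. SDS lysis should recover the protein well, but tubulin corrects only for the amount of cell material loaded. The lacI and put dsRNAs, assuming they lack the trailer, leave reporter expression intact, and the Ter94 blot will confirm a real knockdown. As an illustration, a true 20% fall in phosphorylation combined with a 70% loss of Flag-Mad would read as a 76% fall.

Your measured fall will therefore overstate the true effect, probably substantially, and could be large even if Ter94 has no role in Mad phosphorylation. Remake the template from Ter94 sequence alone, ideally as two non-overlapping coding regions, with no vector sequence. Then measure total Flag-Mad in the second infrared channel and report phosphorylated over total. That ratio alone would not reliably rescue the present dsRNA, because greatly reducing the substrate can change the fraction phosphorylated. An anti-Flag blot of any existing lysates should show the reporter loss directly.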